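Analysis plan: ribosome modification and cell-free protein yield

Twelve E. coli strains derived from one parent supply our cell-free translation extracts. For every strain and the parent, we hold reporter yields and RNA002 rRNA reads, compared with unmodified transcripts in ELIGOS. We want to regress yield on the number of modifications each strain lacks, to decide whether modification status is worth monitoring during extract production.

The predictor will count only sites individually detectable in the parent. Counting against all 36 known sites would add roughly five false losses per strain. Excluding all m6A would also mislead, because 23S m6A2030 is normally called although m6A1618 is not.

We will first fix the eligible panel from the identically processed parent, tuning from an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and allowing five flanking nucleotides each way. We expect m6A1618, m4Cm1402 and the three m5C sites to fall outside it. Because laboratories report mixed results, the analyst must verify this.

Sites outside the panel or with poor coverage will be coded as undetermined. A well-covered absence will count when its error rate has moved towards the transcript's and a site-specific assay confirms the change. For A2030, which would implicate RlmJ, we will use SELECT and sequence rlmJ and its promoter.

Yield will then be regressed on confirmed losses or reductions among panel sites covered in every strain. Conclusions will apply to those sites alone.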